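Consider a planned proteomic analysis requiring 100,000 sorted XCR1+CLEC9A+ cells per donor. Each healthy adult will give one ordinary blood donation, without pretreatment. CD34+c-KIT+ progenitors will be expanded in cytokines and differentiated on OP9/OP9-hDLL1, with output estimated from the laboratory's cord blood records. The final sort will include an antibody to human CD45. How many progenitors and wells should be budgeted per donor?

Feeder proteins might seem the main threat, but sorting on human CD45 excludes the stromal cells. The less secure part is the yield, which was measured on one material and is being applied to another. A yield belongs to particular cells under particular conditions, and any error in it passes into every figure calculated from it.

Here cord blood is standing in for non-mobilized adult blood. The budget may be much too small, and with only about 15,000 progenitors per 100 million mononuclear cells, a shortfall is hard to make up.

Such adult progenitors can fail to multiply in cytokines alone and do poorly on OP9-only stroma. Seeding them directly on irradiated human marrow mesenchymal stromal cells and OP9-hDLL1 at 3:1 can produce about 100-fold expansion, roughly tenfold the live yield on OP9/OP9-hDLL1, with a larger proportion of cDC1-like cells. Better growth support is the probable reason. Because laboratories report differing results, pilot both feeder mixtures, using 3,000 feeders and 1,000 progenitors per well, and harvest at days 14 and 21.

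Count XCR1+CLEC9A+ cells specifically, since they are only a subset of the cDC1-like population. Then divide the target by the product of gated yield per progenitor and sorting recovery. If the pilot gave ten cells per progenitor and half survived sorting, each donor would require 20,000 progenitors, plated directly in twenty wells of the better mixture.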